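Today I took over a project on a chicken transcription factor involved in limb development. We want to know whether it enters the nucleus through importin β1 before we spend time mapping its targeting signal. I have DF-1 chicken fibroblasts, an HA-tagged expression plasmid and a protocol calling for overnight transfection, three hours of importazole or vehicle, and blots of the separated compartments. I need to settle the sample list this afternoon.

Ordinarily I would look for a nuclear drop and a cytosolic rise, but that assumes the amount of factor stays constant. Importazole can cut levels of plasmid-expressed protein in just three hours. I could mistake that loss for blocked transport, or dismiss a true block because the cytosolic band also dimmed.

So my list gains a cytoplasmic HA construct with a matching promoter, under both treatments. It will indicate how much signal is lost generally and how much nuclear signal is mere background.

I also need whole lysate from every dish. The decline is thinly documented and inconsistent between labs, so I cannot assume that it occurs in chicken cells or affects both constructs equally.

For at least three separate transfections, I will confirm clean fractions and normalize nuclear HA to lamin and cytosolic HA to GAPDH. I will then divide the nuclear drug-to-vehicle ratio by the cytosolic one. Mapping goes ahead if this quotient is reliably under one, with nuclear bands clear of background and no comparable nuclear drop for the control. Matching proportional losses would point only to less protein.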